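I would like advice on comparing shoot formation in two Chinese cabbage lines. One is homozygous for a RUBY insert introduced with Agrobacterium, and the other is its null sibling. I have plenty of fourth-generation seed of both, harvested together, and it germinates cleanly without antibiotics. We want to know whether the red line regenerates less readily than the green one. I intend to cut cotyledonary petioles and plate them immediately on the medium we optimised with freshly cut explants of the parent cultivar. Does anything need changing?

Your medium is suitable as it stands. The time to reconsider it is when explants are themselves inoculated with Agrobacterium, because infection suppresses shoot formation and can push the best NAA concentration upward. That calls for retuning NAA on inoculated tissue and raising the donor seedlings on 50 µM tenoxicam.

In your lines, the infection happened generations ago. The seedlings inherit the insert, but their cotyledons will meet no bacteria. They match the material on which you developed the medium, so run an ordinary comparison.

1. Surface-sterilise both seed lots together and sow them on your normal germination medium. Record germination, since weak seed could be mistaken for poor regeneration.
2. Cut cotyledons at the same developmental stage. Keep petiole length consistent and exclude the shoot apex, which would grow out and inflate the count.
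3. Prepare three independent sowings, each supplying about 50 explants per line.
4. Place about ten explants on each plate of your existing shoot medium, using the same batch for both lines.
5. Grow them under your usual conditions, such as 25 °C with 14 hours of light, and randomise the plate positions.
6. Choose one scoring day between days 25 and 30, and record the shoots on every explant.
7. Divide total shoots by explants plated for each line in each sowing. Also calculate the fraction of explants that formed any shoot.
8. Report the difference between lines with a confidence interval, treating sowing as a block.

If the red line consistently yields fewer shoots, you can read that as a difference between the lines. To attribute it to RUBY itself, you would need independent insertion events, because the insertion site could also be responsible.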